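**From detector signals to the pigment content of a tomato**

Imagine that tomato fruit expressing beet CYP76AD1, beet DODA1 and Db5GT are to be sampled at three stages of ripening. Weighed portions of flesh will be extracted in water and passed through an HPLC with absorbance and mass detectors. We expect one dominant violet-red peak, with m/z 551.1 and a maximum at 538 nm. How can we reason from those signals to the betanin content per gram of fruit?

A dissolved pigment absorbs light in proportion to its concentration, so its chromatographic peak area is proportional to the amount injected. The calculation follows from this once the peak has a name.

1. **Establish what the signals show.** An [M+H]+ ion at m/z 551.1 and a 538 nm maximum fit betanidin carrying one glucose. They are the same for betanin, with the sugar at position 5, and gomphrenin I, with it at position 6.

2. **Consider how the sugar was added.** The ambiguity leads to a wrong name when Nicotiana benthamiana leaves transiently express the two beet genes with no added glucosyltransferase, since their main betacyanin is gomphrenin I. These tomatoes also express Db5GT, a betanidin 5-O-glucosyltransferase. With that complete pathway, the main betacyanin in tomato fruit is betanin, so the ordinary assignment stands.

3. **Relate area to concentration.** At a fixed flow rate and injection volume, the area A at 538 nm is A = kc, where c is the concentration injected. Find the slope k from betanin solutions of known concentration, in micrograms per millilitre. An unknown within the linear range then has c = A/k.

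4. **Undo any dilution.** If the extract was diluted by a factor D before injection, its original concentration was DA/k.

5. **Recover the amount extracted.** A total extract volume of V millilitres contains VDA/k micrograms of pigment.

6. **Divide by the tissue mass.** For m grams of flesh, the extractable content is VDA/(km) micrograms per gram of fresh weight.

7. **Compare the stages.** Apply the same extraction to every sample, calculate the content for each fruit separately, and average within each ripening stage.

Integrate the dominant peak, apply the formula, and report the result as betanin.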